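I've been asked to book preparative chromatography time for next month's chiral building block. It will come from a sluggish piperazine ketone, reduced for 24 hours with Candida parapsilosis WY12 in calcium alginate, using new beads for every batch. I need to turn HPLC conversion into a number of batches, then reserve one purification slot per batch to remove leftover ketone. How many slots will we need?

The booking depends on conversion, so I should settle the catalyst before counting slots. Taking calcium beads for granted could commit us to unnecessary batches. On a limited range of slow piperazine ketones, WY12 freshly set in zinc alginate goes about 10–30 percentage points further in a day. Calcium lasts better through reuse, but our schedule never reuses a bead.

I need a number for our own compound, because a quick stand-in ketone would make the gels look alike. I'll make both from one slurry, giving the zinc portion 12 hours in chilled 2% zinc chloride before washing. Triplicates with the same cell mass and pH will give me conversions at 2, 4, 8 and 24 hours, plus final enantiomeric excess.

Alcohol per batch equals moles of ketone charged × fraction converted × fraction recovered. Dividing our target by that and rounding up gives the slots. If calcium matches zinc or is more selective, I'll schedule around calcium. If zinc is ahead beyond the scatter and just as selective, I'll arrange zinc waste collection and book from its conversion.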